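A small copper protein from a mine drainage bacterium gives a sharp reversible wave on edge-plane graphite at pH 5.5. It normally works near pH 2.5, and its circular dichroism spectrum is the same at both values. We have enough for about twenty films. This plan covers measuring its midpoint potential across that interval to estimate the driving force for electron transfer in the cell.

Neither habitat nor solution folding guarantees survival on graphite, where acid may permanently silence a protein, probably by altering its adsorbed structure. Titrating one film could therefore spoil every later reading.

We will finish the pH 5.5 measurements first, then descend in half units, using a new film for each value and returning it to 5.5. Recovery is final divided by initial baseline-subtracted peak area. Where recovery falls clearly below that of controls swapped at constant pH, we will stop, discard the film and assign no midpoint to its residual wave.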